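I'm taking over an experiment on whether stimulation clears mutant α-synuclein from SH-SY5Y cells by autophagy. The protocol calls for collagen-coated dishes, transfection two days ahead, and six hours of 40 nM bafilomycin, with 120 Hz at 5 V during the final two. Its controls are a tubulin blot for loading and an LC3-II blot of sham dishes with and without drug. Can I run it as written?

All my evidence that the inhibitor works would come from dishes spared the treatment, while my conclusion would come from dishes that got it. If a treatment undoes the signs of a block, controls like these will look perfect regardless.

This is a pairing where that can happen. Stimulation can cut LC3-II under bafilomycin by roughly four fifths, although the evidence is narrow. I don't know whether that reflects resumed degradation, fewer autophagosomes, inactivated drug or damaged cells. I could see α-synuclein drop, point to my sham blot, and dismiss autophagy too early.

So I'll amend the protocol to measure LC3-II in stimulated dishes too, with both drug and vehicle. All four groups will carry the mutant construct, since overexpression can change the response. The drug stays in, and I'll have lysis buffer ready for the moment the stimulator stops. I need a clear drug-induced rise under sham and a comparable one under stimulation. If the second is much smaller, I'll write "block unverified", whatever α-synuclein does.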